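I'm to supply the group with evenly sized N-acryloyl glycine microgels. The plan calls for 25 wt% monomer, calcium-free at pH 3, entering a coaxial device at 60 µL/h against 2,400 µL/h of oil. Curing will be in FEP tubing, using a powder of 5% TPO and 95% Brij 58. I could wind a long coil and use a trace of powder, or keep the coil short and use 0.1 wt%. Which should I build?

Most people would ask whether enough light gets through the tubing wall, but FEP transmits UV well.

What bothers me is that the short coil relies on driving one step hard, with nothing gentler for comparison. We tend to assume that the benefit of an ingredient levels off, when it may reverse as other effects take over. Some bifidobacteria reach a lower density on the customary 2% of a milk oligosaccharide than on a third as much, and nobody knows why.

The ingredient I'd be oversupplying is the powder. Bacteria can't tell me what would suffer, but for this formulation it is known to be uniformity. The Brij 58 is a surfactant, and probably weakens the interface enough for the stream to jet instead of drip. At 0.1 wt% I should expect a jumble of small particles, and I might waste days blaming the nozzle.

So I'll wind the long coil and let time and concentrated monomer do the curing. With 25 wt% monomer, 0.001 wt% powder suffices given about 20 minutes of light. My total flow is 2.46 mL/h, so 0.85 mL of lit tubing will do. For 5 g of feed, I'll use 50 mg of a stock containing 10 mg of powder in 10 g of water. I'll check that 100 diameters have a coefficient of variation below 10%, and if FTIR shows leftover monomer, I'll add tubing first.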